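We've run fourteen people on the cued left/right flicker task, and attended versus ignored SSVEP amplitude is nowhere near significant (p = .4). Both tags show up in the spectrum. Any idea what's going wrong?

My best bet is that the analysis is diluting the effect. Clear tags show that the stimulation works, but attention often changes amplitude by only 10 to 30%. Start at least 500 ms after the cue and flicker onset, and take a window holding whole cycles of both tags. Average trials before the FFT only if flicker phase is the same in every epoch. Then compute (attended − ignored)/(attended + ignored) per tag and person, so large responders don't dominate.

Electrode choice can dilute it too. Tags usually peak contralaterally, but the attention effect may lie elsewhere, even ipsilaterally. Plot attended, ignored and difference maps for each stimulus, and run a cluster-based permutation test over all electrodes, correcting for the two tags.

Next likeliest is that people aren't attending selectively, and behaviour is your quickest check. If accuracy is near ceiling, or uncued targets are handled just like cued ones, titrate to about 75 to 80% correct and add distractors on the ignored side. Check fixation with horizontal EOG too.

Then plot all fourteen people's effects by tag. Strong effects in opposite directions suggest mislabelled cues or counterbalancing, so compare triggers with the logs. If only a tag within 8 to 12 Hz misbehaves, shifts in spontaneous alpha may be cancelling the gain contralaterally or mimicking it ipsilaterally. If neighbouring bins change too, I'd move both tags to 15 Hz or above.

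If all that is sound, look at the confidence interval, because fourteen people gives only about 40% power for a medium effect. Treat any reanalysis as exploratory, fix the pipeline, and run about 34 next time.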